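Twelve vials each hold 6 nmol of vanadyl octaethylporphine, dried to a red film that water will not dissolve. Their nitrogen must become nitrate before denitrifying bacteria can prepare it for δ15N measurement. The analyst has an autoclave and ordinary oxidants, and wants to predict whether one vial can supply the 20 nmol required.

Autoclave each film, without ultraviolet pretreatment, in 1 mL of 0.05 M K2S2O8 in 0.5 M NaOH, starting with 55 minutes at 120°C. Each decomposing persulfate ion releases two protons, so heating consumes 2 × 0.05 = 0.1 M hydroxide. Weakly basic recipes have little left, which probably explains their poor yields better than insolubility does. This recipe keeps about 0.4 M and converts the pure pigment almost completely. With four nitrogen atoms per molecule, expect nearly 4 × 6 = 24 nmol of nitrate, which is enough. Evidence is limited, so assay one digest first.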